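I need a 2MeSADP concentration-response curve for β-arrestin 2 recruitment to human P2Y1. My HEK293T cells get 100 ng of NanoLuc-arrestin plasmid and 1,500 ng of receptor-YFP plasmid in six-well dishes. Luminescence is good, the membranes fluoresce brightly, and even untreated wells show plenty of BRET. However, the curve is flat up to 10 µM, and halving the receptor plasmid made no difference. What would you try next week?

Basal BRET includes arrestin recruited by receptors that activate without ligand, and their number grows with expression. Abundant P2Y1 can engage so much arrestin that 2MeSADP adds nothing detectable. Halving the plasmid probably left you on the same plateau, so go much lower.

Keep arrestin at 100 ng and screen 1, 3, 10, 30, 100, 300 and 1,000 ng receptor, topping up with empty vector. Add a donor-only transfection. Split each batch among vehicle, 10 µM 2MeSADP and 10 µM MRS2500, an inverse agonist, and read at 15 minutes.

Using acceptor/donor emission ratios, subtract donor-only from vehicle for the net baseline, and vehicle from each drug for its response. With too much receptor, MRS2500 lowers the signal while 2MeSADP does little. As expression drops, the baseline and the MRS2500 effect should shrink and the agonist response should emerge. Check that donor counts hold steady.

Run your curve wherever the agonist increase is largest and repeatable. That may be well below 1:1, but the optimum has to be found with your own constructs.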